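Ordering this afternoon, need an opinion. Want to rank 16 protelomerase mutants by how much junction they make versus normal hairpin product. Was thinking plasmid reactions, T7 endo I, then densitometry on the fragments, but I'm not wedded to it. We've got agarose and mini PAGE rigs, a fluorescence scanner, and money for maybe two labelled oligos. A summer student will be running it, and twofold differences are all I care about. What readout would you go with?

I'd keep the plasmids but measure junction and hairpin directly on agarose. With hyperactive TelA, and possibly your enzyme, even mild T7 digestion can cut junctions mainly into single arms that mimic hairpins.

1. Use supercoiled plasmid, which favours junctions.
2. React with matched protein concentrations for 10 and 60 minutes, including wild type and no protein.
3. Stop with SDS and proteinase K, without boiling, clean up and linearise with the site off centre.
4. Rank by slow junction signal over fast hairpin signal, in triplicate.

Pilot your best mutant first, using T7 only to confirm that the slow band disappears.

Buy labelled oligos only if junctions also form on linear DNA. Then use flanking 5′ Cy5 and FAM primers, scanner permitting, to avoid annealing palindromic oligos. Amplify about 200 bp with the site off centre, gel purify, react at 20 to 50 nM and run cold 5% native PAGE with Orange G loading dye.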